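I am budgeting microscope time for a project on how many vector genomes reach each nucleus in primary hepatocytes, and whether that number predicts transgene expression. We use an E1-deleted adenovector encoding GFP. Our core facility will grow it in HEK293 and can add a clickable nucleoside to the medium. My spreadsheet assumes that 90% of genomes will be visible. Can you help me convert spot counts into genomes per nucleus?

The usual approach is to grow the vector with ethynyl-deoxycytidine (EdC), detect it with copper and an azide, and correct by an assumed efficiency. Its flaw is that EdC, although effective in A549 cells, barely labels adenoviral DNA in HEK293 or HER911. Your core would deliver vector, but the visible share would probably be close to zero, which no correction can repair.

1. Ask for 5-vinyl-2′-deoxyuridine (VdU) instead, and obtain acridine orange–6-methyl-tetrazine (AO-6MT). Its intercalation drives a reaction that regular tetrazine dyes may not deliver at all.
2. Replace GFP with a spectrally separate reporter, or measure its contribution, since it overlaps with acridine orange. Otherwise, expression could masquerade as genome signal.
3. Have the core test doses up to 50 µM on its own infected cells, labeling over hours 16 to 20. Use 3% paraformaldehyde for 15 minutes, 25 mM ammonium chloride for 10 minutes, and then 0.5% Triton X-100 for 5 minutes. Immunostain viral DNA-binding protein in far-red, and incubate for 4 hours at 37°C in PBS containing fresh 50 µM AO-6MT.
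4. Require signal in the antibody-marked compartments above that of infected, probe-only controls. Check infectious yield against an unlabeled culture as well.
5. For production, keep VdU present from hour 4 to harvest so that it covers the late DNA favored for packaging.
6. Fix and quench purified particles on polylysine glass, then stain with hexon antibody and AO-6MT, without heat opening. Calculate f, the number of double-positive spots divided by all hexon spots, thresholding on identically treated unlabeled vector.
7. Stain fixed hepatocytes with the probe, and use cells given unlabeled vector to check that single genomes can be distinguished from nuclear background.

Genomes per nucleus are then roughly the background-corrected spot count divided by f. Treat that as an estimate, because empty capsids lower f and detection on glass may differ from detection in a nucleus.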